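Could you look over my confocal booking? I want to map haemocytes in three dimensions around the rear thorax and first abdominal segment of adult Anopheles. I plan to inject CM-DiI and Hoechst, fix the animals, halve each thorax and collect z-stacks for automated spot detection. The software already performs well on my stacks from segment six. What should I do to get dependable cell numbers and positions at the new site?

The most important change is to acquire your stacks from uncut mosquitoes. Halving the thorax lets damaged flight muscle take up CM-DiI, so haemocytes disappear against labelled fibres. Optical sectioning rejects out-of-focus light, but stained muscle in the focal plane will remain bright. You cannot rely on fixation to stop this.

1. After injection, give the live animals 20 minutes at 27°C, then immobilise them by chilling.
2. Position each with its dorsal surface towards the objective and its wings spread. Support any coverslip on spacers to protect the thorax.
3. Scan straight away through the cuticle, using consistent anatomical limits.
4. Check detected spots by eye, using the nuclear channel where it is readable.
5. Make any cuts for anatomy afterwards.

I cannot say how many cells your software would lose after cutting. To find out, open a few scanned animals, rescan them and subtract the second count from the first, watching for newly stained fibres. Describe your maps as showing detectable cells, since depth and pigment will still hide some.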